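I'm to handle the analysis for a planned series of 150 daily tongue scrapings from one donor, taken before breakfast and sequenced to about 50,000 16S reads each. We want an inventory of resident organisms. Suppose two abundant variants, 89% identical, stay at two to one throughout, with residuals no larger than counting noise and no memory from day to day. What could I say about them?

It would be tempting to see three gene copies in one chromosome. But I'd be arguing backwards from a pattern to just one of the arrangements that produce it. Any coupling tighter than my measurement noise looks the same as physical attachment.

Two species occupying one patch of tongue, or relying on each other, could probably give that trace. And 11% divergence is a lot, when copies within a genome usually differ by around 1% or less. Merging would likely remove a real resident and conceal an interesting association.

I could say only that the pair merits a search. Even a perfectly flat ratio doesn't put two sequences in one cell, any more than drift would put them in two. I'll classify both with a curated oral database and record their best full-length matches in whole genomes of both taxa and close relatives. Merging would require exact hits at separate loci in one genome. If each instead fits its own taxon closely and the other's poorly, I'll list two organisms, with a possible interaction or shared habitat that these data can't distinguish.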